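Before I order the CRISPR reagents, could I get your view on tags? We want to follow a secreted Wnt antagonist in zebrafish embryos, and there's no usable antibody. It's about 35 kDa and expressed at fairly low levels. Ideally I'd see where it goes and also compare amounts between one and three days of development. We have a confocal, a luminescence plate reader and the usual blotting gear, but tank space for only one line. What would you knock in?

I'd knock in mNeonGreen and HiBiT in tandem. The fluorescent protein gives you a chance of live imaging, while HiBiT adds just 11 residues and allows sensitive measurement on your plate reader.

1. Place the tags before the stop codon with a flexible linker, preserving the native 3′ UTR. If the C terminus is functionally important, insert just after the signal peptide cleavage site instead.

2. Test the fusion by mRNA injection first, since you're nearly doubling the protein's size. Compare tagged and untagged versions across equimolar doses for anteriorisation, and check secretion.

3. For amounts, lyse pools of five to ten deyolked embryos at each age, add LgBiT and substrate, and include wild-type blanks and a standard curve. Deyolk gently, as extracellular protein can wash away, and compare with whole embryos. A HiBiT blot can reveal cleavage, but a missing fragment doesn't rule it out, since you see only tagged pieces that your buffer extracts. Evidence that fragments stay behind in the matrix is mixed and may not apply to your protein, so check once by heating the lysis pellet in SDS and blotting it beside the supernatant.

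4. Sequence both junctions in F1 fish and confirm that homozygotes develop normally.

The main risk is that diffuse endogenous protein will be too faint live, so plan on anti-mNeonGreen staining as a backup. If the large fusion loses activity, use ALFA plus HiBiT instead, which is less likely to alter spreading but mostly limits you to fixed imaging.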